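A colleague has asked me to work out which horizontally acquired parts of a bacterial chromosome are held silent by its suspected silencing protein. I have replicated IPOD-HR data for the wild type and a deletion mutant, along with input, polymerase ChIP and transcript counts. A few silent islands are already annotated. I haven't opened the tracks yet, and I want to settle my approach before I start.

My instinct is to look for broad peaks, but the score only tells me how much DNA reached the interphase. Some silencers deplete their DNA from that layer. Peaks alone might give me believable silent regions while missing this protein's territory. I can't assume the sign, so I'll look at the annotated islands first.

Then I'll call sustained domains of at least 1,024 bp twice, once on the original scores and once on the scores times −1, each with its own 90th-percentile threshold. The sets will stay separate.

Could processing fake a valley? Yes, removing the polymerase contribution can leave one over a very active gene. I'll count only valleys already visible against input before that correction. Every call also needs low expression, sound mapping and replicate support.

AT content and mobile elements should suggest which set belongs to the silencer. The mutant is the stronger test, so within each wild-type boundary I'll look for more polymerase and more RNA, knowing that only some domains may respond. If the protein causes depletion, deleting it should push those scores up.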